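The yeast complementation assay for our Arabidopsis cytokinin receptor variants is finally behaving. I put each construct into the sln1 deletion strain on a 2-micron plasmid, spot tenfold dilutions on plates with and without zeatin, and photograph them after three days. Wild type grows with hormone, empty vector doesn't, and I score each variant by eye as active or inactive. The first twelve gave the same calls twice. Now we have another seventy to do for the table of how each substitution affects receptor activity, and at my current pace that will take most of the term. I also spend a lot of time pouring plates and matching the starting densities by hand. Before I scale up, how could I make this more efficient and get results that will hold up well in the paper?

I'd switch to growth curves in 96-well plates with a zeatin dose series. That saves the pouring and can catch partial defects, which your current assay may score as active because high-copy expression and three days of growth let weak receptors catch up.

1. Grow three independent transformants per variant to saturation under permissive conditions, wash, and dilute about 1:200 into assay medium with a multichannel. Saturated cultures are usually similar enough to skip density matching.
2. Pilot your twelve known variants with no hormone and five tenfold steps from 1 nM to 10 µM. Compare a few on a CEN plasmid, and switch if it reveals hidden defects.
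3. Screen the rest at zero, near the wild-type EC50 and at saturation, with wild type and empty vector on every plate. That is about eight plates.
4. Report growth rate relative to wild type, reserving full dose curves for intermediate variants.
5. Blot the impaired variants to check that the protein is present.
6. Label normal growers "complements sln1", since a weakened kinase may still support full growth. If the paper needs to say that particular substitutions leave kinase activity intact, measure autophosphorylation rates on those purified variants, with the receiver aspartate changed to alanine in both them and the reference.

If reader time is scarce, shake the plates elsewhere and read OD600 a few times before wild type plateaus. Without a reader, pin onto rectangular agar plates and quantify daily photographs.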